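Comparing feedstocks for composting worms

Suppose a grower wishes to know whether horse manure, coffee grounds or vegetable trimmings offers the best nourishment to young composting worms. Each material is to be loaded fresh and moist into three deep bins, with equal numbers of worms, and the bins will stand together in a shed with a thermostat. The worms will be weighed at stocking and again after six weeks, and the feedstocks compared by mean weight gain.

A mass of moist, unsterilised feed can run far warmer than the surrounding air, and different feeds peak at different times. In black soldier fly boxes, cores can stand more than 20 °C apart partway through rearing and converge by harvest. The size and timing of any gap in worm bins must be checked directly, and neither the thermostat nor a final reading can do that.

Measure the centre and edge of every bin, and the shed air, daily from loading. Weigh samples regularly and record where the worms congregate, because they may avoid the centre. Draw temperature and weight on a shared time axis.

Then compare the temperature differences between feedstocks with those among bins of one feedstock. If they are no larger, interpret growth in the ordinary way. If they are larger, both warmth and nourishment remain possible explanations. Poor growth in a hot bin does not establish heat injury, since a fibrous material might both insulate and resist digestion. In that case, present weight gain as the effect of each feedstock together with the conditions it produces, and leave nutritional value unranked.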